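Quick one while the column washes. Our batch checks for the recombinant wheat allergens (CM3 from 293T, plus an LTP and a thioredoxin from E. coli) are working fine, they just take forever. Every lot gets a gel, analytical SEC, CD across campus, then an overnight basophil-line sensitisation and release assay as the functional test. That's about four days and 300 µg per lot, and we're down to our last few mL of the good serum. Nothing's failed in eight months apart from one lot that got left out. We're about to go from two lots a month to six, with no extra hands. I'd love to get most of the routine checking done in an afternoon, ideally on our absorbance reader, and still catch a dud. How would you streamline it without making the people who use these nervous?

I'd release routine lots on a gel, a UV spectrum and one plate assay per protein, keeping CD and basophils for periodic checks. Eight good months justify that, provided you show that the short panel catches a dud.

Run 1 to 2 µg reduced and non-reduced beside a reference lot to reveal clipping and disulfide-linked aggregates. Scan from 240 to 350 nm for concentration and scatter, then recover the sample. Keep SEC if it runs unattended, since it best catches soluble aggregates.

For thioredoxin, use insulin reduction, with about 1 mg/mL insulin and 0.5 to 1 mM DTT at pH 7, following turbidity at 650 nm for up to an hour against a DTT-only blank. For CM3 and the LTP, use an ELISA dilution series with an antibody that loses binding when the protein is reduced and alkylated. Plates coated in advance make this a three to four hour job. If you can't find suitable antibodies, an IgE inhibition ELISA with diluted serum is the fallback, though it may need longer. Expect the gel and plates to use roughly 50 to 100 µg.

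For a quicker CM3 assay, try α-glucosidase inhibition, since 293T-derived CM3 can inhibit that enzyme while leaving amylase and trypsin untouched. Preincubate 50 µL of CM3 dilutions with 50 µL of yeast enzyme (0.1 U/mL in 100 mM phosphate, pH 6.8) for 10 minutes at 37 °C, add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow 405 nm for 20 minutes against matched buffer. This isn't well established and doesn't measure IgE binding, so rely on it only if good lots inhibit dose-dependently, a mock purification doesn't, and it tracks your basophil results.

Before switching, run both panels on three good lots per protein, using retained material, plus deliberately damaged samples and the lot that was left out, if you have it. Include a 50:50 mix of good and damaged protein to test partial failure, and remember that LTP may survive heating alone. Set limits from the good lots, perhaps starting at 70 to 130% of reference activity.

Then run the full panel quarterly, after process changes and on borderline lots. Freeze the serum and reference proteins in single-use aliquots now, and qualify replacement serum while you can still compare. Show users the comparison, agree the limits with them, and send a one-page certificate with each lot.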